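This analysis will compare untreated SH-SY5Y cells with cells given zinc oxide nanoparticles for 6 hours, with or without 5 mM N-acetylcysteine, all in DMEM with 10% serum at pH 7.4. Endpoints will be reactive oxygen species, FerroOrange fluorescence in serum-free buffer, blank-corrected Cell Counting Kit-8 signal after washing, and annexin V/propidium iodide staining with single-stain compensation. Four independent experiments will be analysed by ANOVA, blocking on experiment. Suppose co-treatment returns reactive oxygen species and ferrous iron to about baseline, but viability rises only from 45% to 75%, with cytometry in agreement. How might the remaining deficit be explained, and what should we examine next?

Co-treatment recovers 30 of the 55 lost percentage points, so a little under half of the injury remains. One possibility is that N-acetylcysteine is itself harmful. To explain the gap, it would have to cost roughly a quarter of the cells in six hours, which is unlikely at 5 mM in serum-containing medium with its acidity neutralised. Wells given N-acetylcysteine alone will show any smaller effect.

Optical interference also deserves thought, because these assays were developed mainly for soluble compounds that wash away and do not scatter light. Particles can do both jobs badly, and residual thiol can reduce the tetrazolium reagent. However, washing and blank correction limit these effects, and an artefact would have to produce a similar error in cytometry. The deficit is therefore probably real.

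The more important assumption lies in the antioxidant rescue, which is easiest to interpret when the toxicant acts through oxidation and does not interact with the antioxidant. Zinc oxide dissolves, especially in lysosomes, and the released zinc can inhibit energy metabolism and damage mitochondria without sustained oxidative stress. N-acetylcysteine and the glutathione it supports also bind zinc, so some of the rescue could reflect zinc buffering. Normal reactive oxygen species and ferrous iron at six hours therefore establish neither that zinc is normal nor that no earlier damage occurred.

The likeliest explanation is genuine partial protection, with residual zinc-driven mitochondrial and lysosomal injury, probably including apoptosis. The next step is to measure labile zinc with FluoZin-3 over the six hours, compare a soluble zinc salt and particle-free supernatant, and test whether calcium EDTA or carefully titrated TPEN closes the gap. Mitochondrial potential, lysosomal integrity and caspase-3/7 activity, with a pan-caspase inhibitor, would then locate the injury. Ferrostatin-1 and a lipid peroxidation probe would test whether the rescued portion involves ferroptosis.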